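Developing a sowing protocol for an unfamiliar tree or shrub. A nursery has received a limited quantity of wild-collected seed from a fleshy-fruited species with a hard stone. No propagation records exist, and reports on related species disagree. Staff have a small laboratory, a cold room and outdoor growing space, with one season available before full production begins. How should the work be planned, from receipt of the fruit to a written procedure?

Run a small, staged trial, starting the slow treatments immediately. Record provenance, depulp, and cut about 20 stones to check fill and viability. Compare water uptake in intact and cracked stones, test whether a sample survives drying, and reserve a third of the lot.

Compare untreated stones, cracking, cracking followed by GA3 (500 mg/L for 24 hours), twelve weeks of moist chilling at 4°C, and eight warm weeks before chilling. Aim for four replicates of 15, incubated at local growing temperatures. Count weekly for at least two months, then cut leftovers to separate dormant from dead.

Sow each treatment outdoors too, in normally watered nursery pots, before dropping any. Dish rankings can reverse there, possibly because watering washes out GA3, so keep cracking plus GA3 even if it disappoints in dishes. Write up the simplest method that is reliable in pots, including timing, depth and plants per 100 stones, with cuttings as the fallback.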